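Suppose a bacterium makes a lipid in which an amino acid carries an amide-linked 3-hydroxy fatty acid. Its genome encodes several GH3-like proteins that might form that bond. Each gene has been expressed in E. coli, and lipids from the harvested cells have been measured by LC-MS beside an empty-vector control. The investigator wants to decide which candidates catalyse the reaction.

Calling blank candidates inactive could discard the right enzyme. Signal requires both activity and accessible substrate, and these enzymes need free fatty acid, which cells may lack. It follows that you should supply the substrates yourself: screen crude lysates with ATP, Mg²⁺, the amino acid and detergent-dispersed fatty acid.

Signal also depends on which acid is offered, and the hydroxy acid in the finished lipid may react poorly. Therefore, test palmitate in parallel. Accept products that are absent with empty vector and fall sharply without ATP, magnesium or fatty acid.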